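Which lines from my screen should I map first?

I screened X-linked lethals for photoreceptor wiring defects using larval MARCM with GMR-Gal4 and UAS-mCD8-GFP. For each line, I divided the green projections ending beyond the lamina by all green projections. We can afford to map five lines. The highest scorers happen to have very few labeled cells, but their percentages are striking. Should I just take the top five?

Rescore first, because you have probably counted Bolwig's nerve. With this driver, expect the larval optic nerve to express GFP despite Tub-Gal80. It adds one deep projection per hemisphere, inflating your ratio most where clones are scarcest.

In every stack, exclude the bundle that runs through the stalk into the brain without cell bodies in the disc. Count only axons traceable to green disc cells, then rerank against identically scored wild-type clones. The pattern is not widely documented, so confirm it in unshocked larvae of the full genotype, which should show that bundle alone.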